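Dear student,

Halobacterium wears a coat of protein that probably helps it pass for alive after death. Viability PCR relies on a dye entering dead cells and silencing their DNA, but brine weakens the dye, and the coat seems to obstruct it. Loosening the coat improves matters. Any probe can report only on what it reaches, which brings me to your question.

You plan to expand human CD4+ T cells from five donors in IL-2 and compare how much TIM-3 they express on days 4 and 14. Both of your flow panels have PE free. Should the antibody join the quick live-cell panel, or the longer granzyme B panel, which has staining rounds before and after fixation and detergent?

The quick panel asks a probe outside the cell to speak for all of it, so anything enclosed goes uncounted. Your antibody corresponds to the dye, and the plasma membrane to the coat. Protein held indoors would look like protein lost.

In human CD8+ cells grown in IL-2, surface TIM-3 can fall over those days while the total rises, because late cells keep much of it inside. For CD4+ cells that is only a suspicion, so take the longer route and test it. Surface-stain two aliquots, fix and permeabilize both, then restain just one with the same conjugate. Titrate that second stain on TIM-3-negative cells, report surface and total changes separately, and confirm the total by immunoblot.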